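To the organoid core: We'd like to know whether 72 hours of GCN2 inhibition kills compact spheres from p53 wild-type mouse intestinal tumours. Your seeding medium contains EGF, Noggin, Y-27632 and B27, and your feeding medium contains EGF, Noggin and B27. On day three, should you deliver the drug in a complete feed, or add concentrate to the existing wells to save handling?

Reply: Adding concentrate would leave an ingredient meant to prevent death in an assay that counts deaths. Protection shared by every well can pass for resistance. Here that ingredient is Y-27632, which can abolish the core killing that GCN2 inhibition causes in human colon cancer spheres in rich medium. Reports are mixed, and in mouse spheres this is only a suspicion, but you could miss a real response.

Choose the complete feed, with a wash first. We'll run vehicle and drug with and without Y-27632, check that withdrawal is tolerated, and score core death against each matching vehicle. Killing only without it would indicate masking.

Your tumours have the p53 that killing appears to need. If they stay negative, we'll check that the drug blocks starvation-induced ATF4. Glutamine restriction would be exploratory, since labs report both killing and protection.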